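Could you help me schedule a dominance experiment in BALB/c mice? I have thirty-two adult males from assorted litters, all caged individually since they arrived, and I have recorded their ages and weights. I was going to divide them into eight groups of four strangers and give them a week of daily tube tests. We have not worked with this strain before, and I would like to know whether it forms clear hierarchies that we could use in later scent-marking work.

The main change I would make is to let the mice meet on each other's territory before you rank them. Singly housed strangers are likely to go on exchanging wins all week if the tube is their only contact, probably because those contests are too brief to establish dominance. You could wrongly blame the strain.

My advice is based on C57BL/6J males in one lab, and other labs have had mixed results, so treat this cohort as your BALB/c validation.

Start by assembling groups of non-littermates no more than two weeks and about two grams apart. Make sure they have had five to seven days alone, and keep that housing throughout. Randomly assign four groups to territorial encounters. Give the remaining four only the tube, on matching dates, so that practice cannot explain a difference.

For the encounters, place one male in another's home cage for 30 to 60 minutes under dim red lighting. Cover every pair in both directions, which means twelve sessions per group in roughly six days. Watch them, and separate animals if injury threatens.

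From video, total the time each spends fleeing, avoiding, curled up or fending upright. His score is his own time divided by his own plus his opponent's. Test whether high scorers end up low in the order. In C57BL/6J, this proportion is more informative than raw duration, while attacks and matched weights are not predictive.

Then give all groups at least seven days of tube tournaments, each with one round robin followed by another in reverse order. Chart Elo ratings, which give upsets extra weight. Grade each transition between round robins from zero, if everyone moves, to one, if nobody does. Also track each pair's run of repeated results, with a ceiling of four and a reset to zero after any reversal. Compare these two measures between treatments and against simulated coin tosses.

Take a group into the scent-marking work only when it beats chance and has kept its order for at least four round robins.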